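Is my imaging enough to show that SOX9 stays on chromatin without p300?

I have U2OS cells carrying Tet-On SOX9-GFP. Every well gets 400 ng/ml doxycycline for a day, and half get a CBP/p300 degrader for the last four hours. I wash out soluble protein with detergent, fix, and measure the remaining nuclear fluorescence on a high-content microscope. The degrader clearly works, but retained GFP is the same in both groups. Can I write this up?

Best answer: Measure total nuclear SOX9-GFP in unextracted cells first, and if the groups differ, adjust doxycycline separately until they agree.

Below saturation, what survives your detergent wash is roughly the amount of protein multiplied by the fraction bound. Short exposure to a CBP/p300 degrader can increase expression from a Tet-On construct. If the protein doubled while the bound fraction halved, your images would look identical.

Run a quantitative blot of nuclear lysates prepared on your imaging schedule. If the degrader lane is stronger, try 100, 200, 300 and 400 ng/ml in degrader wells and find the dose that reproduces the vehicle level. Then redo the extraction at that pair of doses, using sister wells to verify equal SOX9-GFP and loss of CBP/p300. A ratio of retained to total fluorescence is a poor substitute, since the fraction bound can itself depend on concentration.

The expression effect rests on a single cell line, so your levels may already agree, in which case keep your doses. Until you know, you can only report unchanged retention at equal doxycycline.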